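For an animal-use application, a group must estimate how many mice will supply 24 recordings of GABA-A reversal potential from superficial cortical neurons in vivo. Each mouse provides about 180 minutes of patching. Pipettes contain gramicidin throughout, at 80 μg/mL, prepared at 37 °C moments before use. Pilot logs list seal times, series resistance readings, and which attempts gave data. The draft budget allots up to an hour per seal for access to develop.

Animal numbers depend on how long failures last. With success fraction p, setup time a, seal-to-finish time s for successes, and abandonment time w, all in minutes, an attempt averages t = a + ps + (1 − p)w. The group needs about 24t/(180p) mice.

Under these conditions, viable patches perforate within roughly 10 minutes, and those then exceeding 100 MΩ reportedly never deliver. An hour's allowance thus adds 50 minutes per failure without raising p, inflating the request. Use w = 10 in both budget and experiments. Because that threshold is only experience-based, check the pilot logs for late successes.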